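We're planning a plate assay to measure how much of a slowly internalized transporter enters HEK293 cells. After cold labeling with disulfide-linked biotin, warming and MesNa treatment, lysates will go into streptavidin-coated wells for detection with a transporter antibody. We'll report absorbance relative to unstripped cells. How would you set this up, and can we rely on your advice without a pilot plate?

You can rely on the principle: surface biotin surviving MesNa reads as internalized, especially at low uptake, so always subtract identically processed, never-warmed, stripped cells. You can't borrow the size of that background, since labs differ.

If yours is appreciable beside uptake, block intact cells with free streptavidin and wash extensively before lysis. That hides surface label in HeLa cells, but isn't proven to last through lysis and capture. Run a pilot with and without blocking, and adopt it only if background falls while subtracted uptake stays steady.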